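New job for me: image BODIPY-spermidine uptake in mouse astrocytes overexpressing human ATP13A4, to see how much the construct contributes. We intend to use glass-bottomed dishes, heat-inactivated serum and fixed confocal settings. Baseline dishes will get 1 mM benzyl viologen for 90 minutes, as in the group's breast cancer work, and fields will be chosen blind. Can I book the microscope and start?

The baseline is the part I'm taking on trust, since its credentials come from another tissue and species. Stopping a process in intact cells isn't the same as binding the protein I care about. The real target could lie earlier in the chain, and different cells may begin the chain differently.

Here the probe is thought to be endocytosed before ATP13A4 ever meets it, and benzyl viologen may act somewhere in that earlier stretch. If astrocytes are indifferent to it, my baseline dishes will stay bright and I'll write off a good construct.

Astrocytes will need their own test, but the drug doesn't even carry over reliably between breast lines. It suppresses native uptake in a cancer line, while epithelial cells overexpressing ATP13A4 carry on unaffected. What reduces their uptake is MGBG, a competing spermidine analog.

I'll make the first booking a pilot, adding dishes pretreated for 30 minutes with 10 µM MGBG. Both drugs and vehicle go on parental, wild-type and inactive D486N cells, followed by 1 µM probe for two hours and a viability stain. A usable blocker should narrow the gap between wild type and D486N, though it may also dim native uptake in all three.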